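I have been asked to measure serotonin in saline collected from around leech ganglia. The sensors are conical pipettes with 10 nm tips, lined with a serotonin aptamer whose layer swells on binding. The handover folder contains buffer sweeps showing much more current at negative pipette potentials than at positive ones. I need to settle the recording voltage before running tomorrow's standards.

Those lopsided sweeps mean the tips rectify, so I should read the weaker branch, near +0.5 V. Swelling dilutes the DNA's charge, raising the weak current and lowering the strong one. It probably also eases ion movement, raising both. The effects thus reinforce each other at positive bias and largely offset each other at negative bias. I will calibrate I/I_blank − 1 at +0.5 V and expect a rise. Since the offset may differ in leech saline, I will save both polarities for every standard and compare them.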